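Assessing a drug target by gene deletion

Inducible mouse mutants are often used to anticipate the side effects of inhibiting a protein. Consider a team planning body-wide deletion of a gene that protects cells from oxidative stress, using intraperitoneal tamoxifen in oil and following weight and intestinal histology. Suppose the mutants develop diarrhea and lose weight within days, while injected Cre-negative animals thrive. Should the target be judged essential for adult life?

An immediate verdict of lethality could blame the gene for harm that also requires the procedure, which controls without the deletion cannot exclude. In Rosa26-CreER Mdm2 I438K adults, intraperitoneal tamoxifen severely injures the gut, whereas the recommended subcutaneous dosing switches efficiently without doing so. Whether other alleles behave likewise isn't established.

Give a few mutant littermates identical doses by one route or the other. Weigh daily, and assess gut histology and target recombination on the same day, within humane endpoints. Injury confined to intraperitoneal dosing, at similar recombination, indicates a route effect. Judge the target after this comparison.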